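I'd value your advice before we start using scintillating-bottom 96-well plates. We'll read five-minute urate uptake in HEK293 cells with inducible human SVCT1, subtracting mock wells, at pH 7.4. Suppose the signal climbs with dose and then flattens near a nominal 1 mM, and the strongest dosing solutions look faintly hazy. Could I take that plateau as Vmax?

No. Haze suggests undissolved urate, so the plateau may reflect solubility. Try pH 10, which dissolves millimolar urate. Harsh as it sounds, SVCT1 in your cells can take up tracer about as quickly there over five minutes.

Give one plate to 10 µM urate at pH 7.4 versus pH 10, keeping sodium equal and subtracting mocks. If uptake matches, with steady pH and undamaged monolayers, redo the curve at pH 10 up to 1.5 mM. That plate cannot show that Km is preserved, so quote your rough constants specifically for pH 10.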